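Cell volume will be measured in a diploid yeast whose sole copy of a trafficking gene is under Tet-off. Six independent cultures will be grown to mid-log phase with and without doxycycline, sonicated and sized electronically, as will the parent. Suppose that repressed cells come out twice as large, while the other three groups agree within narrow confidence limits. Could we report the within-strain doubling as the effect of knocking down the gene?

The reported ratio would have a manipulated sample as its denominator. Such a reference conceals whatever part of an effect it already displays. A strain with a replaced promoter can be enlarged before repression, even with normal growth and transcript, and the ratio would then understate the gene's influence on size.

That error requires untreated cells to differ from wild type in the measured trait. In the supposed result their volumes agree closely, so there is no hidden defect for a native-promoter add-back to rescue. The ordinary comparison is adequate for volume.

1. Grow and size the cultures as drafted.
2. Divide repressed by untreated volume for each conditional culture.
3. Report the mean ratio and its confidence interval as the effect of knockdown.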